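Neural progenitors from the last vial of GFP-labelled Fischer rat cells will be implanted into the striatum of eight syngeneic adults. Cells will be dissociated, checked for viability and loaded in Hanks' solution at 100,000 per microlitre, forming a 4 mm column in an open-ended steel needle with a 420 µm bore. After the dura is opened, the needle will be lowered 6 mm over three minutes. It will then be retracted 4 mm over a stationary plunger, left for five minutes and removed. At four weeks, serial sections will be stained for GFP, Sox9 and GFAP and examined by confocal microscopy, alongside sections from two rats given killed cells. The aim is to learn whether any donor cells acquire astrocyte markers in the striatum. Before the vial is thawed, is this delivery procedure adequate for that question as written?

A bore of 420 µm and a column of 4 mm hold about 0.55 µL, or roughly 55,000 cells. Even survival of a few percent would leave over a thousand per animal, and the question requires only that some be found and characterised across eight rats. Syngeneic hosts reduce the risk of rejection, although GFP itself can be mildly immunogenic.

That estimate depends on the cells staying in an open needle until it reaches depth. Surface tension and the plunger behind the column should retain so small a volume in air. Once in the brain, the open tip may admit some tissue, which would press on the column. What could that damage? The cells have already been dissociated, so there is no structure to crush, and pushing them closer together does not prevent them from being stained and identified four weeks later. Some may be displaced or settle out along the track, but the study measures neither their distribution nor the fraction that survives, and 55,000 per rat leaves a generous margin.

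Withdrawal over a stationary plunger deposits the load with little pressure to drive reflux. It will lie roughly 2 to 6 mm below the dura, mostly in striatum at ordinary coordinates, and any cells above the striatum can be recognised in the serial sections. Confocal examination helps assign Sox9 and GFAP to donor cells among reactive host astrocytes, and the killed-cell recipients show what transferred label looks like.

Nothing about this delivery is likely to remove all the donor cells or make their markers unreadable, so the implantation should go ahead unchanged.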